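In RAS/BRAF-mutant colorectal cancer that has spread to the liver, some plasma samples that test negative for the tumor's mutation by droplet digital PCR (ddPCR) score above 5% by ichorCNA, which estimates tumor DNA fraction from genome-wide copy number. Treating ddPCR's detection limit as a ceiling badly underpredicts these scores.

The signal is probably tumor DNA, possibly missed because the shedding cells lack that mutation or too little DNA was assayed. Measurement background could instead explain it, especially near 5%.

At low tumor burden, ichorCNA plateaus near 5% in some datasets, even at 6× coverage with low-purity settings. In many others it falls below 3% or to zero, even with tumor DNA present. Why datasets differ is unknown.

First measure your own floor. Run a few healthy samples excluded from your reference panel alongside known low-burden patient samples, since healthy controls alone may understate it. Plot ichorCNA against positive ddPCR allele fractions, examining those below about 5% separately. If scores level off, report values on that plateau as unquantifiable. If they keep falling, impose no 5% floor. Never read zero as tumor-free.

Treat ddPCR-negative samples well above your floor as plausibly real. The chance of sampling no mutant molecules is about exp(−300 × nanograms assayed × expected allele fraction). If that is appreciable, repeat with more DNA. Then look for the tumor tissue's copy number pattern or a second tumor mutation in the plasma. A match supports a ddPCR miss. Otherwise, report the sample as unresolved. Agreement between estimators sharing the same reads is not independent confirmation.

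To estimate burden below a plateau, train a random forest on ddPCR allele fractions. Use 11 fragment-length mixture weights, two chromosome-arm aneuploidy summaries and two principal components of GC-corrected ratios of short (100–150 bp) to long (151–220 bp) fragments in 5 Mb bins. This tracks low values better than a plateaued ichorCNA, though only roughly. It outputs allele fraction, about half the tumor fraction for diploid heterozygous mutations. Validate by leaving out whole patients and checking the low range separately.

In these colorectal cancers, check ddPCR negatives both before and during treatment. In lung cancer, ddPCR-negative samples can score 3–5%, which may just be the floor. How often true misses occur with other cancers or other mutation assays isn't established, so run the same checks there.

At allele fractions well above 5%, ichorCNA tracks ddPCR moderately, enough to confirm high burden. If you only need to detect a particular mutation or follow a clearly positive one, use ddPCR with controls and enough DNA.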